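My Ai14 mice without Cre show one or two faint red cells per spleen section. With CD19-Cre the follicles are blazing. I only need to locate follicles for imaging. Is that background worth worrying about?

No, one or two faint cells per section won't interfere with locating follicles, so go ahead and image. Ai14 is known to have a little Cre-independent expression, and spleen also contains autofluorescent red pulp macrophages. Neither will be mistaken for a dense, bright B cell follicle.

Set your exposure on a CD19-Cre section so the follicles are just below saturation, and save one image of a Cre-negative section at the same settings as your control. The faint cells will probably disappear at that exposure.

Expect scattered bright cells outside the follicles and a labelled marginal zone around them in the Cre-positive mice, since B cells live there too. A low-magnification overview makes it easy to pick out the rounded follicles beside the darker T cell zones.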